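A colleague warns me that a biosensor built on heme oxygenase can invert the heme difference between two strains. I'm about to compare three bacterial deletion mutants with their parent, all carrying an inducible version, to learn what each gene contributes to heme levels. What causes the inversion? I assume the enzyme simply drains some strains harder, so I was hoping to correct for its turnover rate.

Your explanation may be right, but it is too tentative to support a correction. The strains might instead differ in how they cope with producing the sensor proteins.

The inversion itself is real. The Pseudomonas aeruginosa transporter mutant ΔphuUV holds more heme than wild type, but less when both carry such a sensor. That deficit shows up chemically and remains when inducer is withheld, a condition in which the promoter still leaks oxygenase. Whether your mutants will behave similarly is something to measure, and you can do that without knowing the mechanism.

Grow all four strains three ways: with empty vector, with uninduced sensor and with induced sensor. Use about four biological replicates and the same medium, heme supply and harvest time. Apply one chemical heme assay throughout, divide by biomass, and calculate each mutant-to-parent ratio in each condition. Check all three mutants, since one can keep its direction while another flips.

Drop the turnover correction. Take each gene's effect from its empty-vector ratio, and keep the sensor for those mutants whose ratios agree with and without it.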